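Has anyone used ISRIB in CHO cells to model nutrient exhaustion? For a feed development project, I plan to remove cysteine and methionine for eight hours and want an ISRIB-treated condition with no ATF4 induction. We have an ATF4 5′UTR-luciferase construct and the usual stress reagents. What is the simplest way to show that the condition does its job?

Most people would validate the construct with tunicamycin, then trust it in depleted medium. That shortcut fails in HEK293T cells: ISRIB stops both reporter and protein induction under ER stress, but without cysteine and methionine it silences the faint reporter response while merely reducing endogenous ATF4. This isn't established for CHO, so measure the protein in yours.

Run an ATF4 Western at eight hours on fed and depleted cultures, with and without ISRIB. Add the same pair with tunicamycin to show that the inhibitor is active. If induced ATF4 survives, label your condition "partly suppressed", whatever the luminometer says.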